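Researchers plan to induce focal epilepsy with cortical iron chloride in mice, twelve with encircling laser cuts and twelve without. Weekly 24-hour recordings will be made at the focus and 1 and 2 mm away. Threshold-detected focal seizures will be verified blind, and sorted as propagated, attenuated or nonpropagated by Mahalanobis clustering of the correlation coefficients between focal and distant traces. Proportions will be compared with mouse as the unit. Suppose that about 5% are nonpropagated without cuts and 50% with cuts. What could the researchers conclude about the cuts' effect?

My first question is what a low correlation means here. The coefficient measures how closely the distant trace follows the focal one and is largely indifferent to scale, so a seizure could in principle arrive at full strength, with a changed shape or delay, and be called nonpropagated. To overturn the result, that would have to account for most of a 45 percentage point difference.

The uncut mice help me size this up. Only about 5% of their seizures fall into that class, so the ordinary distortion of travelling 1 or 2 mm rarely destroys the correlation. The cuts would have to make nearly half of all seizures arrive undiminished yet almost unrelated to the activity driving them. A detour beneath the cut could add some delay and distortion, but severing horizontal connections more naturally weakens the drive, leaving the distant electrode recording background activity. I think that is much the likelier explanation, and a look at distant ictal power against baseline in the existing traces would confirm it. I would be more careful with the intermediate class, since a middling correlation does not say how much amplitude was lost.

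I also wonder whether passive electrical pickup could make confined seizures look propagated. It could, particularly at 1 mm, but it would occur in both groups and tend to hide confinement, so it would not plausibly create this difference. Because seizures are detected at the focus, those that fail to spread still enter the denominator.

I would conclude that the cuts substantially reduce seizure propagation to the recorded sites, raising the nonpropagated share from about 5% to 50%, roughly tenfold, assuming the mouse-level comparison bears that out. Containment is partial, since half still spread to some degree, and these proportions alone do not show that the focus fires less often or that behavioural seizures are prevented.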